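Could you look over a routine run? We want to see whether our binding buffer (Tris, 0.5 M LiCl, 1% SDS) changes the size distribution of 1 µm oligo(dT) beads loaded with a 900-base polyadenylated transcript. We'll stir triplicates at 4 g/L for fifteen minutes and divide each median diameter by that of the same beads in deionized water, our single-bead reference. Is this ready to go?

Your calculation rests on a reference whose particles are taken to be individuals, though nothing in the plan establishes that. If units are attached to one another, an instrument treats the whole assembly as one big unit. Candida yeast lacking a wall-cutting enzyme, for example, stay joined in rich broth, so a cytometer records each cluster as one unusually bright cell.

Your sizer would treat joined beads that way too. If they were in the reference, your denominator would be too large, and the buffer would appear to shrink or fragment perfectly intact beads.

That is the outcome to expect, so change the reference first. At 4 g/L, RNA-loaded beads agglomerate to around 6 µm in water, mostly within five minutes, even under vigorous stirring. In your buffer they hold at 1.1–1.2 µm. Charge screening alone would predict the reverse; probably RNA bridges the beads and adsorbed SDS stabilises them.

Make the buffer suspension your reference, once microscopy confirms single beads, and treat water as a test condition. Give both a minute of probe sonication at about 50 kW/m³, then size them straight away and at five-minute intervals while stirring.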